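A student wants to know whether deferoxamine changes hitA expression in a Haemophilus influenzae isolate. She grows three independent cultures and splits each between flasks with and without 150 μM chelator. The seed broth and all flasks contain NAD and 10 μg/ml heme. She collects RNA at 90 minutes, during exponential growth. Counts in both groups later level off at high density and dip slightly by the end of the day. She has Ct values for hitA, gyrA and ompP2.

**1. Most people would go straight to fold changes from the 90-minute samples. Is that sound here?**

Yes. A later dip casts doubt on earlier RNA when a sensitive strain is seeded with little heme and then transferred to medium without any. Its reserves probably run short before counts fall, so even RNA from the peak can be too erratic for Q-PCR. That situation calls for correcting the seed, starting at about 2 μg/ml heme. These cells, however, had 10 μg/ml throughout and never had to live on reserves. A dip in both groups after they reach high density fits ordinary culture aging. She has no reason to change the seed.

**2. How should she analyze the samples?**

She should first make the routine checks that technical replicates agree, that no-template and no-reverse-transcriptase controls are clean, and that primer efficiencies are similar and close to 100%. She then averages the technical replicates and calculates ΔCt for each flask as hitA Ct minus gyrA Ct. For each pair of flasks, ΔΔCt is the treated ΔCt minus the untreated ΔCt, and fold change is 2^(−ΔΔCt). She should calculate the mean and confidence interval of the three ΔΔCt values and convert these to fold changes. Finally, she repeats the calculation for ompP2, which should stay near one.

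**3. What can she conclude from the answer?**

She can report the effect of deferoxamine on hitA at 90 minutes in heme-supplied cultures of this isolate. Heme can also provide iron, so the response may be smaller than it would be if both nutrients were withdrawn. A weak response would not by itself mean that the RNA was faulty. She can go ahead with the samples she has, stating the medium and harvest time with her result.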